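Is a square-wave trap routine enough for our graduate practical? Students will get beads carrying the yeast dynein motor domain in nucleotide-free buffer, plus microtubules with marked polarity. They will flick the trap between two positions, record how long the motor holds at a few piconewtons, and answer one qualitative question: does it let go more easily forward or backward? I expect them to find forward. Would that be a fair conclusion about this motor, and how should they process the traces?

A release rate from an optical trap reflects both the bond and the procedure used to load it and count events. That matters for the non-cross-linked mouse dynein stalk fusion, SRS-α, which comes off faster forward under trap jumps but has no detectable asymmetry under slow ramps. For that construct, or one whose behavior you didn't know, you would compare both protocols on one preparation before crediting the protein.

You, however, are using the nucleotide-free yeast motor domain, whose asymmetry is known to survive slow ramps. Your students only need to say which direction is easier, so the square-wave routine is enough. Have them proceed as follows.

1. Calibrate the trap stiffness, and use beads coated sparsely enough that attachments are mostly single molecules.
2. Identify the microtubule's minus end. That is forward for dynein, and a polarity mistake would reverse the answer.
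3. Jump the trap equal distances each way along the microtubule, waiting long enough between jumps for most bonds to release.
4. Pick out events in which the bead stays behind and then returns to the trap center in a single step. Use the same acceptance rules for both directions.
5. For every event, calculate force as stiffness times the bead's distance from the trap center. Measure the dwell from the jump to the release.
6. Group events by direction and force, and plot the fraction still attached against time. Where the decay is roughly exponential, estimate the rate as the number of releases divided by the total observed bound time, including time from bonds that outlast the interval.
7. Compare forward with backward at matching force magnitudes, with error bars.

Ask them to state the construct, buffer and loading method in their reports, and let them conclude that this motor releases more readily forward. Run the practical as you planned it.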